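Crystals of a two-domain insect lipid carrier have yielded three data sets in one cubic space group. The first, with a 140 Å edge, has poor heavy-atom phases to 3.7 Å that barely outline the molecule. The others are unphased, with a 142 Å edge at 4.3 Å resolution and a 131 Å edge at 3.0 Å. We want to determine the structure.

Each crystal's amplitudes encode its own conformation, so averaging through one operator works only where conformations agree. Volume scales as edge cubed, and (131/140)³ ≈ 0.82. Losing 18% may rearrange the domains, whereas the 142 Å cell probably preserves them while still sampling the transform differently. Therefore average with that crystal first, despite its resolution, refining from a near-identity operator. Then place each domain's improved density separately in the 3.0 Å data by molecular replacement, which allows for the movement. This order is little tested, so check map connectivity and Rfree.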